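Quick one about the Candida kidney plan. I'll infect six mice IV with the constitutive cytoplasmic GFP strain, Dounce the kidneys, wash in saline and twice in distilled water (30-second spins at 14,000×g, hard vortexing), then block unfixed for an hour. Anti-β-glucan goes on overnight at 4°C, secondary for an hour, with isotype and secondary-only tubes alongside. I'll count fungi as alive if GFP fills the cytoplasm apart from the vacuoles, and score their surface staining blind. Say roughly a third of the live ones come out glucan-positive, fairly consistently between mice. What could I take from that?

Your reading depends first on whether green really means alive, since dead fungi can expose glucan and GFP is a stable protein. However, soluble GFP leaks out when the membrane fails, and it is quenched or degraded as a damaged cell acidifies. You are also asking for an evenly filled cytoplasm with distinct vacuoles, after water washes and an overnight incubation that give leaky cells plenty of time to empty. A few recently killed cells might pass, but to explain your result, about a third of all the normal-looking green cells would have to be dead. That is unlikely.

Handling could also uncover glucan. The wall protects Candida well against brief water washes, spins and vortexing, while hyphae broken by the Dounce should generally lose GFP from the damaged compartment. I would expect any mechanical artefact mainly at broken ends, rather than along a third of intact cells. Little wall remodelling should occur at 4°C. Host antibody coating the fungi could give a real false signal if your secondary is anti-mouse, but your secondary-only and isotype tubes test that directly when taken from the same homogenates.

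Provided those tubes are dim, you can reasonably conclude that about a third of the live fungi recovered from these kidneys have antibody-accessible β-glucan at that time point. Exposure is therefore a reproducible feature of a substantial living subpopulation and is not confined to dead cells. Record morphology and whether staining lies on lateral walls or just at bud scars, which expose glucan normally. The figure applies to the fungi you recover, and it does not by itself show what caused the exposure or whether Dectin-1 engages it in the tissue.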